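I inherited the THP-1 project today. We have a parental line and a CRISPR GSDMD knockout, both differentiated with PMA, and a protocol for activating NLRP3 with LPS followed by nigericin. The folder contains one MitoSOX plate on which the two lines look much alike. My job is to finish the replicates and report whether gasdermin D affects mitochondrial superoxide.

What is actually left in each well at reading time? The parental cells should be bursting while the knockouts linger. Half as many cells, each twice as bright, would look like no effect, and more replicates would only reproduce that bias.

Reading very early might miss the response. Keeping only dye-excluding cells would discard those with open pores. I need active pores without rupture, which is what glycine offers.

I'll split each line into resting and stimulated wells, with or without 5 mM glycine, starting an hour before nigericin. It must also go into the stain, washes and reading buffer.

My deciding control is supernatant LDH before staining: protected parental cells should release about as little as knockouts. The evidence from mouse macrophages is slim, so I can't assume protection in THP-1. If release stays unequal, I'll lower the nigericin dose. I'll also check cell counts and resting fluorescence.

Then I'll compare fold changes over matched resting wells. If parental cells pull ahead only with glycine, that supports a GSDMD effect hidden by bursting.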